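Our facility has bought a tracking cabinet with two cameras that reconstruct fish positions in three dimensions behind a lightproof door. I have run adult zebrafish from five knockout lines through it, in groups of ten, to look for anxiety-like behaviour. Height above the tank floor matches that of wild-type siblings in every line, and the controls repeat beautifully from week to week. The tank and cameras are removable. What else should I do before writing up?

Take the tank out and record all five lines again. The cabinet removes distractions, but it also offers shelter. A mutant that overreacts to exposure can hug the floor in an open room and swim normally behind a door. Other mutants gather at the surface only when enclosed. Wild types may swim alike in both places, so neither steady controls nor precise tracking can validate the cabinet.

1. Stand the transparent tank, uncovered, on a table in the middle of the room with a wide view. Use ceiling light of about 400 lux and a light panel 40 cm behind it. Lining the cabinet in white is not a proven substitute.
2. For enclosed recordings, use black surroundings, a cover and constant overhead light. Keep the same tank and water depth, and match brightness if you can.
3. Run mutants and siblings in both arrangements, with fresh shoals of ten or counterbalanced order. Set shoal numbers from pilot variance.
4. Allow five minutes to acclimatise, then film from the side for ten.
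5. Convert heights to each shoal's average proportions in the top, middle and bottom thirds.
6. With shoals as replicates, calculate D = mutant mean − wild-type mean in each arrangement. Estimate D(exposed) − D(enclosed), with its interval, to test dependence on setting.

Call a line negative only if the intervals exclude a meaningful effect in both arrangements, and describe both. For any hit, compare depth in covered and exposed home tanks, add a single-fish novel tank test, confirm with an independent allele, and test swimming endurance to exclude weakness. Do not label surface-dwelling as low anxiety, since its meaning is unknown.

Evidence for this masking is narrow, and lighting or background may contribute alongside shelter. Your two sets of recordings will show whether it affects these lines.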